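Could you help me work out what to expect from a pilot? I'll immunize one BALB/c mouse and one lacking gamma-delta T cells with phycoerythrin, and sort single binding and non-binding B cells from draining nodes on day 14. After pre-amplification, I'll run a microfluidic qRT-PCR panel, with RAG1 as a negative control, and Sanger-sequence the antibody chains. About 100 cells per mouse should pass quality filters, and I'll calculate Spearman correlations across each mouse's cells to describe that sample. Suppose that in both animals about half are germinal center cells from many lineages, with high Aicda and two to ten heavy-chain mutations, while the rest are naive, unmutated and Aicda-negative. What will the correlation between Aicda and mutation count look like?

Spearman correlation compares ranks within each mouse, so differences between animals in overall amplification efficiency do not enter the calculation. Variation in RNA recovery between cells does enter, and it could shuffle Aicda ranks among germinal center cells. To destroy the overall relationship, however, it would have to make many high-expressing cells appear negative, which is unlikely for an abundant transcript in cells passing quality filters. Undetected Aicda should be assigned a common lowest expression value, since treating it as missing would discard the naive half.

Mutation counts have a separate comparator, the germline reference. If the knockout has a different strain background, inherited V-gene differences could be scored as mutations, and that error would vary by gene instead of cancelling. It would need to give many naive cells several apparent mutations to blur the groups. Here the naive cells are unmutated in both animals, so there is no sign of that, and strain-appropriate references guard against it. An occasional miscount would barely move the ranks.

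The sample's composition therefore determines most of the result. About 50 cells tie at the bottom for both variables, while the other 50 lie above them on both. If Aicda and mutation count are unrelated within the germinal center group, the separation between groups contributes a rank covariance proportional to 1/16, against a total rank variance of about 7/96 after allowing for the naive ties. Their ratio is 6/7, or roughly 0.86.

Both mice should show a strong positive correlation, roughly 0.8 to 0.9, with a naive cluster at the origin and a cloud of mutated, Aicda-high cells. This correctly describes each sample and mainly reflects the distinction between naive and germinal center cells. Whether more Aicda accompanies more mutations within the germinal center is a separate calculation, and that correlation could well be near zero.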